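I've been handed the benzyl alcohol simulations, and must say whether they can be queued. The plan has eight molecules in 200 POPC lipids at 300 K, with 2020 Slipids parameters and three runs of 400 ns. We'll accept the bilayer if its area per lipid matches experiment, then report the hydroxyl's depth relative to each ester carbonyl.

My reference points lie right next to the region this release was tuned to improve, while my only acceptance test describes the whole membrane. When one part of a connected model is refitted, the parts attached to it can shift, and a bulk property needn't register that.

Here the improvement is in the headgroup and glycerol, and the esters hang directly from the glycerol. The refit probably changes how the chains leave it. Whatever the cause, the update puts both POPC esters at one depth, though structural reasoning puts sn-1 deeper. It also roughly quadruples the sn-1 order error, with the area unchanged. I could pass my test and report a hydroxyl equally far from both esters simply because my landmarks had merged.

So it isn't ready. I'll first run solute-free bilayers with both versions, using identical settings and 1.4 nm cutoffs. I'll score each chain against NMR separately, look for spurious order differences above 0.02 between the hydrogens on sn-1 C2 and on C3, and require the sn-1 ester to lie deeper beyond its block-averaged uncertainty. I expect to queue production with the original parameters.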